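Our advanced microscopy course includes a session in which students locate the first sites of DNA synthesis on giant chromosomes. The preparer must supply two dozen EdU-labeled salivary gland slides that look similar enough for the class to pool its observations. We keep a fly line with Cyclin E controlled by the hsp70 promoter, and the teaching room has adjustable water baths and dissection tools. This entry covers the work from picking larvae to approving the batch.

1. **Set the bath to 35 °C and verify it with a thermometer.** This choice matters most. The familiar 37 °C eventually gets every nucleus replicating, but they start late and at scattered times, probably because transcription shuts down and recovers unevenly. At 35 °C they start within about 20 minutes of each other.

2. **Pick third instars that will soon pupate.** Their glands have largely stopped endocycling but can replicate once more. Natural S phases in younger animals would obscure the response.

3. **Heat for 30 minutes.** Use a moist, ventilated tube that keeps the larvae below the waterline, so none crawl away from the heat.

4. **Move them to room temperature and start a timer.** Dissect at 70 minutes for the first entrants, or at 90 for labeling in virtually every nucleus.

5. **Give the glands 7–10 minutes in 4 µM EdU in PBS, then fix without delay.** Waiting lets replication advance.

6. **Rehearse before making the class set.** Take samples at 60, 70, 80, 90 and 100 minutes, with equally mature unheated larvae to reveal background replication. The schedule comes from SuUR mutants grown at 18 °C and may shift in ours. The temperature advice is qualitative, with no exact optimum established, and is untested for other tissues or transgenes.

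7. **Approve slides by pattern.** Universal labeling can hide mixed stages. Use the earliest time when almost all nuclei show early patterns, beginning with dim overall signal, dark compact bands and a few dozen bright spots in puffs and loose chromatin. Brighter paired stripes come next. Signal restricted to heavy bands and the chromocenter suggests residual natural replication. Check that the loci students will score behave similarly in natural early S phase.

8. **Stop by about three hours after heating.** Beyond that, induced replication seems to stall midway and is hard to tell from natural replication. Make any late-stage demonstration slides from untreated animals.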